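When testing whether C. elegans offspring need sperm-inherited H3K27me3 to become fertile, it is natural to prevent selfing with any convenient mutation, such as fog-2, and to attribute fertile offspring to rescue by zygotic MES-3. Yet with mes-3/+; fem-2(ts) mothers, fathers lacking the PRC2 subunit MES-3 sire mostly sterile hermaphrodites, even when these inherit a functional mes-3 copy. Expect sterility in about nine in ten homozygous offspring and three quarters of heterozygotes. The effect reportedly requires both fem-2(ts) and mes-3 heterozygosity in the mother, although that requirement is less certain than the sterility itself.

The father's lack of MES-3 causes the excess sterility, and genetically identical offspring of heterozygous fathers are mostly fertile. Missing H3K27me3 on sperm chromosomes is the likely, though unproven, carrier of the defect. The mother's fem-2 mutation may itself sensitize the offspring by an unknown mechanism, or the sensitizer may be something that accompanies it, such as her development at 24 °C.

The following cross works in either case. Maintain mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C, shift L4 hermaphrodites to 24 °C, and use their feminized, GFP-positive daughters as mothers. Raise fathers from the same stock at 15 °C, taking first-generation, GFP-negative mes-3 homozygotes for sperm lacking H3K27me3 and heterozygotes as controls. Rear the offspring at 15 °C, and compare sterility between the two kinds of father within each offspring genotype.

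The effect holds for this allele, sensitized background and temperature regime. Don't assume that it extends to other temperatures, other PRC2 subunits or other sperm marks. For crosses that only need to prevent selfing, fog-2 remains a standard choice, but it isn't established as a substitute here.

If you want to use another feminizing mutation, raise your mes-3/+ mothers beside the fem-2 mothers with the same 24 °C history and mating age, cross both to homozygous and heterozygous fathers, and rear the offspring at 15 °C. Adopt your strain if it also gives high sterility only with homozygous fathers.

When a different design gives fertile offspring, do not conclude that the mark is dispensable or that zygotic MES-3 compensates until you have checked maternal background and temperature, with the mes-3/+; fem-2(ts) cross alongside as a positive control.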